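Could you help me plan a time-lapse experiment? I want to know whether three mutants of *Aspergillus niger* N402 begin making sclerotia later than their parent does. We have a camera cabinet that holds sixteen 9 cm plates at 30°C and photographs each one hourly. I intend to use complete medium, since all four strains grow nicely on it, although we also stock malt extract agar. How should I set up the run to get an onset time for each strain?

Fill the cabinet with plates of malt extract agar containing 1% (v/v) Triton X-100, which is 10 mL per litre. An onset comparison needs a parent that forms sclerotia, and on this medium N402 forms them on every side of its colonies. On plain malt extract agar you could film for six days with no event to time. Don't simply add the detergent to your complete medium, because those who have tried it find that it fails there, as it does in minimal medium.

1. Spread about 25 conidia per plate, with four plates per strain, all poured from one batch.
2. Include N402 every time you load the cabinet, as induction varies from run to run.
3. Give every plate the same lighting, and confirm the structures under a stereomicroscope on day 6. Keep filming to day 14 for latecomers.
4. Record onset and size for well-separated colonies. A late or absent response in a poorly growing mutant could reflect detergent sensitivity.

Do about three independent runs, and report each adequately growing mutant's delay in Triton-induced formation relative to its own run's parent.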